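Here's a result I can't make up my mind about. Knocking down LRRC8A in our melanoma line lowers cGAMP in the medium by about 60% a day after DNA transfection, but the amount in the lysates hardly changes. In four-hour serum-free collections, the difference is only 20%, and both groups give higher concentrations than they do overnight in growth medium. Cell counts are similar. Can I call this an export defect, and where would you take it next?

Not yet, although it's plausible, since LRRC8A channels carry cGAMP. Unchanged lysates fit if only a small fraction is exported. However, higher levels after four serum-free hours suggest substantial degradation overnight, and you changed both serum and timing.

- First, compare four-hour collections with and without serum and an ENPP1 inhibitor, at the same time after transfection. Follow spiked cGAMP on untransfected cells to compare clearance.

- Repeat the overnight collection in 10% charcoal-stripped FBS, which avoids starvation and can lack ordinary serum's cGAMP-degrading activity. Check your lot with a cell-free spike, and keep the inhibitor if the cells degrade cGAMP.

- Check LDH and transfection efficiency, since leakage could mask a defect despite similar counts.

- Then test hypotonic medium to open the channel, and confirm with a knockout or rescue at modest expression.

A lower release rate relative to intracellular cGAMP, with degradation blocked and reversed by rescue, would justify the claim. Until then, call it reduced extracellular accumulation.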